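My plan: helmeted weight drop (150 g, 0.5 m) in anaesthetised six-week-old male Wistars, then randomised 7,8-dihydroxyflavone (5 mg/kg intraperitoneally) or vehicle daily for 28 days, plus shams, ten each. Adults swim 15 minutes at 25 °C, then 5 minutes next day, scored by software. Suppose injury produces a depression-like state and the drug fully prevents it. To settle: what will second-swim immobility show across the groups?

Let's put the sizes on the board. Dropping 150 g through 0.5 m delivers about 0.7 J at roughly 3 m/s, a mild impact once the helmet spreads the load. We then wait at least four weeks, so the rats swim as young adults of ten weeks or more.

Could a motor difference masquerade as mood? To produce, say, 30 to 40 extra seconds of floating in a 300-second test, we would need a substantial lasting weakness in vehicle rats, or comparable stimulation in treated ones. Motor effects of such a mild impact should fade over days, against our 28-day interval, and 7,8-dihydroxyflavone at 5 mg/kg is not expected to act as a marked stimulant. An open-field session could document that, but activity is unlikely to drive the result.

Next we ask whether the measure runs out of room. The 15-minute swim deliberately raises next-day immobility, perhaps to roughly 100 to 200 seconds in shams, depending on software thresholds. That leaves 100 seconds or more for an injury effect. Water at 25 °C is standard, and cooling and fatigue resolve well within the overnight gap.

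Finally, second-day floating is partly learned, so an injured rat that forgot the first swim might float less. Reversing our prediction would require substantial forgetting of a long, highly aversive experience within one day, which is unlikely a month after this mild injury.

Under our supposition, then, we expect the most immobility in injured vehicle rats, with injured drug-treated rats lower and close to shams. A gap of some tens of seconds is plausible, though the premise sets only its direction. The drug's own antidepressant-like action might put treated rats slightly below shams, but the likeliest pattern is an injury-related increase that treatment removes.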